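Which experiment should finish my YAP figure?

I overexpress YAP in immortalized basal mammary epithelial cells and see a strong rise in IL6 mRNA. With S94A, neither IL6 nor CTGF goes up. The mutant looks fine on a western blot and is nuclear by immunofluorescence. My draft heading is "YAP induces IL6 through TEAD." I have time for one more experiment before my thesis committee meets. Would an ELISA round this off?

Spend that time knocking down TEAD in your wild-type YAP cells, because your heading could be wrong. S94A also associates poorly with SRF, and in basal mammary cells it can eliminate IL6 induction even though TEAD knockdown boosts it. Good expression and nuclear staining cannot tell you which partner mattered, and neither can an ELISA.

Find out which TEADs you express and silence them together. You need four groups: vector and wild-type YAP, each with control or TEAD shRNA. Verify that CYR61 and ANKRD1 drop, or the run tells you nothing. Don't rely on CTGF, which responds to SRF too.

Calculate YAP minus vector for IL6 under each shRNA, and divide the TEAD shRNA answer by the control answer. Look at the raw baselines as well. Roughly zero, with healthy cells, supports your heading. Roughly one or more argues against it, while anything between suggests partial dependence or incomplete silencing.

The SRF explanation has little replication behind it, so add SRF shRNA if you can. For now, write "IL6 induction requires the YAP region containing S94."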